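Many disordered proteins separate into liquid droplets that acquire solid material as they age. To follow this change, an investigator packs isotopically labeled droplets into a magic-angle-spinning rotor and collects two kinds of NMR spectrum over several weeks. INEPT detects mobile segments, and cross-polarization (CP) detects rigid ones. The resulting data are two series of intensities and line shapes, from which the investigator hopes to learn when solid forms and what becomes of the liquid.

The two series require separate expected curves. Although it seems natural for INEPT to decay as CP grows, INEPT depends on motion as well as amount:

Area ∝ N × exp(−tH/T2H − tC/T2C).

In this approximation, N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are their transverse relaxation times. Faster tumbling lengthens both times and can outweigh a decline in N. This is probably why droplets with a solid shell and a liquid interior can give stronger, sharper INEPT lines after weeks. Water entering and lowering the viscosity is one unproven explanation.

Begin by choosing a model that permits a shallow INEPT dip followed by a rise. Acquire both spectra as soon as the rotor is packed, then repeatedly over two days. Because solid can emerge within hours, even the earliest point may contain some. Estimate each early slope separately. The slopes need not balance, possibly because solid draws on protein whose intermediate motion hides it from both experiments.

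Continue beyond the CP plateau, when INEPT may still be increasing, and assign roughly 10% uncertainty to comparisons between sessions. Inspect integrals together with linewidths, since narrowing and newly resolved J multiplets indicate faster motion. Then measure both relaxation times and divide each area by the exponential term. A gain that disappears on correction requires no additional liquid protein.

Next, test for proteolysis and dissolution, which also sharpen lines. Examine supernatants of identically aged samples on gels for fragments or an intensifying full-length band, and confirm that droplets survive.

Finally, consider geometry. A bulk condensed phase may build solid more slowly, with almost no dip and a smaller rise. Condensates that solidify throughout, or whose aging is suppressed by RNA, may lack the pattern entirely. Reports from different laboratories are mixed, so establish its presence, size and timing in each system.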